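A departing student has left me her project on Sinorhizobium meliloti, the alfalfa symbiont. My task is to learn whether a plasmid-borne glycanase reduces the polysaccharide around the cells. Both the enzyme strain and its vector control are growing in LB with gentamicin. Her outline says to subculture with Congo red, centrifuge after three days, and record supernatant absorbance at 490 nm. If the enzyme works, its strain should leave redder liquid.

I cannot simply add dye to that selective broth. Gentamicin can precipitate Congo red, so even cells stripped of polysaccharide could appear to bind it. Subtracting an antibiotic-containing blank would assume that cells leave precipitation unchanged, which I do not know.

I'll select during preculture, then pellet and transfer the cells into drug-free LB at matched densities. No assay culture or control gets gentamicin. For each strain, I'll subtract its undyed supernatant reading, divide by the cell-free dye reading, and subtract that ratio from one to obtain the fraction bound.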